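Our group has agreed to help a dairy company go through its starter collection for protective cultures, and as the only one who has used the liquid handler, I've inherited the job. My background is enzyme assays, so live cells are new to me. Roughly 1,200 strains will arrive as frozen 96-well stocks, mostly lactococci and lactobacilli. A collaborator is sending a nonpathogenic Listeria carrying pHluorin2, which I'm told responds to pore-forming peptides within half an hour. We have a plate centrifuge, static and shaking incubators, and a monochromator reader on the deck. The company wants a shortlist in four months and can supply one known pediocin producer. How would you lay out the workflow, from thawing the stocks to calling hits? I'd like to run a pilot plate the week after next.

I'd screen neutralized supernatants once, then retest hits. Even with strong buffer, lactic acid can kill the sensor and erase pHluorin2's two excitation peaks, faking or hiding hits. At about 15 plates, screening takes two or three weeks, leaving ample time for confirmation.

Pin the stocks, still frozen, into glucose M17 for lactococci (30 °C) or MRS for lactobacilli (30 to 37 °C). Grow without shaking for one or two days, make glycerol copies, and subculture overnight in deep wells. Spin at 3,000 g for 15 minutes and bring supernatants to pH 5.5 to 6.5 with NaOH.

Wash overnight Listeria and resuspend to OD600 3 in well-buffered assay medium at pH 6.2. Mix 50 µL supernatant, 50 µL buffer and 100 µL cells in black plates. After 30 minutes, read 520 nm emission with 400, 440 and 480 nm excitation. Pores lower the blank-corrected 400/480 ratio but preserve both peaks. Trust any well, including negatives, only if its 440 reading lies below the mean of the other two. Otherwise, check its pH and retest.

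For the pilot, alternate the pediocin producer with a nonproducer, adding nisin, sterile medium, lactic acid controls and cell-free blanks. How often acid erases the peaks is uncertain, so compare excitation scans using raw and neutralized supernatants. Aim for Z′ above 0.5 on two days, remixing the cells before dispensing because they settle. Request both the sensor and producer now.

Call hits at around 30% of the pediocin response, then confirm with fresh supernatants at exactly pH 6.2, dilution series and protease treatment. Add agar overlays if hits are scarce, since they catch other mechanisms. Rank finalists by whether they inhibit Listeria in milk while sparing the company's starters.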